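A bat leaving a chilly roost can take off with its skin still cold. Researchers who treat that departure reading as its normal warm temperature set their torpor threshold too low, and miss hours of torpor. The state they wanted to detect has crept into their baseline.

Something similar happens with drugs that trap topoisomerases on cut DNA. A resistant enzyme can reach half-maximal cutting at an ordinary dose, and so seem sensitive, because its maximum is now tiny. Each method takes for granted a benchmark that has dropped.

**Worked case.**

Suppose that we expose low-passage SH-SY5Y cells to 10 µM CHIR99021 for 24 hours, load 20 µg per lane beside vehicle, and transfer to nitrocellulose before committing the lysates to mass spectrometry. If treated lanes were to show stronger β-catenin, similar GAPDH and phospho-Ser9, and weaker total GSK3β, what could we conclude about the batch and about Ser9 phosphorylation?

Both conclusions depend on which band is taken as fixed. A benchmark affected by the process under study passes its own change into every comparison.

Total GSK3β is as doubtful an anchor as the departure reading or the enzyme's maximum, although here its decline would create effects where those hid them. We would diagnose a loading fault, discard good material, or announce increased phosphorylation.

In fact, a lower GSK3β level is part of how these cells respond to this CHIR99021 treatment, for reasons not established. With GAPDH steady, the pattern fits a successful batch. Normalise each band to GAPDH, and accept the lysates if β-catenin exceeds a cutoff set beyond vehicle variation in pilot batches. Suspect loading, transfer or degradation if all bands fade together. Report phospho-Ser9/total with both its components, explaining that it rose because total GSK3β fell, with no evidence of more phosphorylated protein.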